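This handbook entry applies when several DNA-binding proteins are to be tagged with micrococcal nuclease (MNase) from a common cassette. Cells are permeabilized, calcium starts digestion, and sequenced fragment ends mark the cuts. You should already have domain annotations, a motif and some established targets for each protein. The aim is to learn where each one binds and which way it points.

1. **Build in about 33 mostly hydrophilic linker residues.** Use eight vector-encoded residues, then 3×FLAG with a few joining residues. The epitope provides most of the length, so it belongs between factor and MNase. Trimming looks like a route to finer resolution, but it can leave the pattern unchanged or eliminate cleavage.

2. **Choose the terminus protein by protein.** The end held closest to bound DNA offers the best chance of directional cuts. A flexible tail probably sets the reach itself, while a folded domain may hold MNase away. In either case, be ready for cuts on both flanks and consider the opposite end.

3. **Pair every shortened fusion with its long counterpart.** If an expressed fusion does not cut, add length before doubting binding.

4. **Call sites and orientation at about 30 seconds after calcium.** Use strong motif matches (p < 0.001) for orientation, since weak ones can lack asymmetry.

5. **Validate late, poor-motif peaks independently.** A 20-minute sample is optional, and its extra peaks are disputed. They might be nonspecific cuts in open chromatin near real sites, which a free-MNase control cannot exclude. Put random sites through identical motif searching and alignment, then compare DNA shape and distance to strong sites.

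6. **Make comparable profiles.** Align sites by motif strand and average fragment ends per base over 100 bp windows. Multiply counts by genome size divided by mapped fragments, then subtract equally scaled free nuclear MNase to remove background.

7. **Confirm activity before comparing flanks.** Expect enrichment at known sites over random regions of several-fold to tens of fold. One-sided cuts indicate orientation, whereas symmetric cuts leave it open. Cuts inside a bipartite motif may mark an exposed spacer.

The supporting evidence is narrow and does not separate linker length from composition, so inadequate reach remains a likely but unproven cause of failure. Retest this default in each new system.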